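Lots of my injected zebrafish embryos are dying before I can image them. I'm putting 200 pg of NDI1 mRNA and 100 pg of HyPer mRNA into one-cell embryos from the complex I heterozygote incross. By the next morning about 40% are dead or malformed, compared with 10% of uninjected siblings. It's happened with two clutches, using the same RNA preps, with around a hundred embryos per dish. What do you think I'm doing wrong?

I would suspect the RNA first, either its quality or its dose. A total of 300 pg is often tolerated, but both clutches received the same preps, and uninjected siblings don't control for the injection itself.

The causes I would consider, in order, are these:

- One prep may contain salt, solvent or aberrant transcripts. Check for a single band on a denaturing gel and absorbance ratios near 2. Repurify by column or LiCl precipitation, wash well with 70% ethanol, and freeze single-use aliquots.
- You may be expressing too much NDI1, which can disturb NADH balance and compete with proton-pumping complex I. Titrate down to the lowest dose that rescues.
- The injection may be too large or too rough. Calibrate each needle to 1 nl, a drop about 124 µm across in mineral oil, and replace it if yolk leaks.

Next time, split one wild-type clutch into groups of about 50: uninjected, buffer with 0.05% phenol red, 300 pg of a trusted GFP mRNA, 100 pg HyPer alone, NDI1 alone at 50, 100 and 200 pg, and your current mix. Remove unfertilized eggs at about 3 hours, keep the dishes at 28.5 °C, and score death and malformation separately at 6 and 24 hours.

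Losses with buffer implicate technique, while losses with GFP but not buffer implicate total RNA load. If just one transcript is toxic, remake it. Toxicity that persists with clean RNA points to the protein. If wild types tolerate everything, genotype the affected incross embryos, although homozygotes alone would barely account for your excess losses.

If you need embryos to image this week, try 50 pg NDI1 with 100 pg HyPer, both repurified, and confirm that this dose still rescues. Genotype the embryos you image so that selective survival doesn't mislead you. Should no dose rescue without toxicity, or should you need expression beyond two or three days, move to a tissue-specific or inducible Tol2 construct.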